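Being widely used doesn't make a strain normal. It may have lost functions that nobody had reason to check, and we then attribute the consequences to our own manipulation.

Take HepG2, a workhorse liver cancer line. It has next to no message for a common chromatin enzyme, NSD1. Try to knock that enzyme down and you'll probably get only noise and side effects, which you might solemnly publish as its biology.

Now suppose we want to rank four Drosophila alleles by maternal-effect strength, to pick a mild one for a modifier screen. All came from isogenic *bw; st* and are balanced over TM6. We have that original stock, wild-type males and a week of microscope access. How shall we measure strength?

Any scale needs a zero, and the ancestor is the obvious candidate. But, as with those cells, a function may be impaired before we begin. Against a failing ancestor, our mild allele could score as nothing.

And *bw; st* mothers can indeed lose about half their eggs, apparently before the first mitosis is over. We can't simply swap stocks, because our mutants descend from this one. So run both parental females and TM6 sisters. Stage 150 or more DAPI-stained eggs per cross, at around 50 and 90 minutes. Analyse with the earliest arrests in, then out. Provided the controls now match, rank the alleles by their remaining delay.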